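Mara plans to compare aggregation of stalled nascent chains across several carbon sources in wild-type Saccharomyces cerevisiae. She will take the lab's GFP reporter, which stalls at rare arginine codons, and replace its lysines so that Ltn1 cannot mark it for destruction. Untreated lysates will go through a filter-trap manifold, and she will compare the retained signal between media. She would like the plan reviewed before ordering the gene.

The reporter choice needs changing. This lysine-free GFP acquires CAT tails, yet plain extracts show no aggregates on blots. A filter cannot be assumed to find what the blot misses, so every medium could read as background.

Mara should try the complete Protein A design: three N-terminal HA tags and a ZZ domain, with lysines changed to arginine and lysine-free junctions, then a hammerhead ribozyme and in-frame GFP without an intervening stop. It gives an aggregate-like smear, though support is limited and comes from gel migration alone. The reason for the difference is unknown, so putting ZZ ahead of her existing arginine codons is not an established shortcut.

She should blot it first, clearing at 1,000 g for five minutes, boiling in SDS and transferring up to the wells. The blot needs lysine-containing and stop-before-stall controls in wild-type and rqc2Δ cells, plus an ordinary reporter in ltn1Δ cells as a positive control.

The carbon source comparison should proceed once both a smear near the wells and the filter signal prove to depend on RQC2.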